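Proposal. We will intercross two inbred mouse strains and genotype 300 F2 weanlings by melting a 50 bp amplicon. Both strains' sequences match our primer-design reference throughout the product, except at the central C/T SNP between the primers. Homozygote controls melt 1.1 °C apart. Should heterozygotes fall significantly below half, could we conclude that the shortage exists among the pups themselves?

Review. Overlapping homozygote curves are the customary objection, but 1.1 °C is ample separation. A subtler issue is inferring scarcity after amplification, which can suppress whichever sequence it copies less readily. In short melting assays, a mismatch on one chromosome, even under a primer's 5' end, can make heterozygotes approach the matched homozygote's curve, probably through delayed amplification. That could mimic the proposed shortage.

However, it takes a variant beneath a primer, and this cross has none. Every pup inherits its binding sites from two strains that match both primers exactly. With routine controls, a deficit can be read as real among the weanlings tested. Keep the assay and score the curves as proposed.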